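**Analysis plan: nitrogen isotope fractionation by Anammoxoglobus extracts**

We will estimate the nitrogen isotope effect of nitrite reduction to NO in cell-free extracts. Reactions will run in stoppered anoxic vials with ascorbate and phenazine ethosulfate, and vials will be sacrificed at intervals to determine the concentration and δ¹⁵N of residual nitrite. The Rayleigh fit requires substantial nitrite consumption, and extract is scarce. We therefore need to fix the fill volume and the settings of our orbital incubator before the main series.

The default will be 0.3 mL standing in a 20 mL vial. With Kuenenia preparations, extra headspace raises activity, apparently by relieving NO inhibition, yet shaking lowers it. A similar loss in Anammoxoglobus would narrow the range of consumption available for fitting.

We will first compare static and shaken triplicates from one extract, matching temperature, headspace and anoxic handling. Nitrite loss at two and four hours will be corrected against each treatment's enzyme-free blanks. Unless shaking improves the rate well beyond replicate variation, the isotope series will run without agitation.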